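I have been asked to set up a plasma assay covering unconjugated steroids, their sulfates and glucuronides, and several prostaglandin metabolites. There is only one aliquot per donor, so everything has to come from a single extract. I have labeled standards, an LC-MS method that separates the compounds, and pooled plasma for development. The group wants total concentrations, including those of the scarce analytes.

The step I must build in is proteinase K digestion ahead of precipitation. Once the standards are mixed in, I will bring the plasma to about 0.4 mg/mL enzyme and 5 mM CaCl2 and shake it hard at 37 °C for 15 minutes. Precipitating straight away risks discarding bound analytes with the protein, and cutting that protein up probably lets them go. My instinct would have been phosphoric acid, but that can make recovery worse.

I still need precipitation to protect the column. For each volume of plasma, I will add half a volume of 0.1 M ZnSO4 and one volume of cold methanol, then mix and spin at 4 °C. Five parts supernatant plus three parts water gives roughly 25% methanol, weak enough for HLB. Washes with water and 5% acetonitrile precede elution with acetonitrile.

This approach has not been widely verified, so I will compare native peak areas across several digestion times, alongside undigested plasma and an enzyme blank. I am looking for a gain that levels off.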